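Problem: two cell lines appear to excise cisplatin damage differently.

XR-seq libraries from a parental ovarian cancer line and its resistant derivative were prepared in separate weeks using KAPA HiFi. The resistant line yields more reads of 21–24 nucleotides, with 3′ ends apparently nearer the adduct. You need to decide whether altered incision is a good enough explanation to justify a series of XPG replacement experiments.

Possible explanation: The preparations may differ in their share of misprimed fragments. Molecules left without a 3′ adapter can amplify from internal bases that mimic its start. Those bases vanish during trimming, which imitates a closer cut while leaving mapping quality high.

Action: Resolve this before committing to new experiments.

1. In each library, collect the strand-correct genomic triplet immediately following every read.
2. Plot, against read length, the percentage identical to the adapter's first triplet. Mark the chance level, obtained by multiplying the three background base frequencies, typically 1–2%.
3. If short reads rise clearly above that level in either library, reject matching reads of all sizes from both, and from any background set. Simply dropping short reads would erase real short products, and adding bases back would invent endpoints.
4. Repeat the comparison between lines.

Interpretation: A difference that disappears was probably technical. One that persists merits replication, provided it is not driven by reads followed by the adapter's first two bases. Deamination mismatches cannot locate cisplatin adducts, so they offer no confirmation here.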